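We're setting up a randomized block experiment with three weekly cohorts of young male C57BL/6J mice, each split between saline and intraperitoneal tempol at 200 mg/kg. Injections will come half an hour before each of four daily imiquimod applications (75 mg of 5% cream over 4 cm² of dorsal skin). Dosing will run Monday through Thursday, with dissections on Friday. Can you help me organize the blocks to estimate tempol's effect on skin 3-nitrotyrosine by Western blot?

Build each block around Thursday's injection. The blot signal falls within half an hour of tempol and regains its diseased level a day later, despite the reduction in macrophage entry and discomfort with daily dosing. Friday dissections could therefore miss the effect in all three cohorts alike.

Within each cohort, pair every tempol mouse with a saline mouse, randomize their order, and keep time since cream equal. Inject at intervals that your dissector can keep up with. Take and snap-freeze each animal's skin about 30 minutes after its own injection, then compare treatments within blocks.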